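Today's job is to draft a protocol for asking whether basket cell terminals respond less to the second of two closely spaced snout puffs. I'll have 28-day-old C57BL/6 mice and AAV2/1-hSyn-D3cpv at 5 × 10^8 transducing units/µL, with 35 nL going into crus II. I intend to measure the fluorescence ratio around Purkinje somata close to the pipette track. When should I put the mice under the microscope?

I should start on day 3 or 4. These cells are ready then, and by about day 6 my opportunity is over. The customary three weeks would take me past axonal blebbing and cell death, whose cause remains unexplained.

For about twice as long, I'll give 30 mL/kg of 15% D-mannitol in PBS intraperitoneally, a quarter hour before the virus, and place the window 24 hours later. That only postpones the damage. So I'll inspect baskets in pilot mice every 2–3 days and stop recording 2–3 days short of when they bleb.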